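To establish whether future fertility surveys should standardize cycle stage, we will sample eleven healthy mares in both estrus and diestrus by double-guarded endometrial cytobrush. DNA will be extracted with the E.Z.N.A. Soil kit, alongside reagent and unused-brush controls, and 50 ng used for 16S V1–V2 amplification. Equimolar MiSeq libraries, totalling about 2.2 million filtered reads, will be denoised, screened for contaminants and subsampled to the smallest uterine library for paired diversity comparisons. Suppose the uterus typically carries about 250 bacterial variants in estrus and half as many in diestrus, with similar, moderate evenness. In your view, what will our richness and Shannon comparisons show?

Let's start with what we actually count, which is distinct amplified 16S sequences and their relative abundances. Could we miss enough rare ones to blur the comparison? We have 2.2 million reads across 22 uterine libraries, or roughly 100,000 each. Even if the smallest kept only 20,000, a variant at 0.05% would average ten reads. With 250 variants and moderate evenness, we might trim the rare tail, but erasing a twofold difference would take a nearly failed library, which the read counts and rarefaction curves would expose.

What else could produce those sequences? Much of our 50 ng will be horse DNA, so bacterial template may be scarce and reagent contaminants could contribute. A shared background would shrink the ratio: fifty extra variants in each phase would turn 250 versus 125 into 300 versus 175, which still leaves a clear gap. Our reagent and brush controls let us screen that background, and the double guard limits vaginal carryover. Nothing here suggests that the remainder would overwhelm the uterine signal.

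Now imagine that cycle stage made no difference. With both phases processed alike and subsampled to equal depth, we would expect the differences within mares to scatter around zero. Under our supposition, they should instead mostly point the same way. Shannon diversity equals evenness times the natural log of richness, so doubling richness at an evenness of roughly 0.6–0.7 adds about 0.4–0.5.

We should therefore see about twice the richness in estrus, approaching 250 versus 125 variants, and a higher Shannon index, roughly 3.6 versus 3.1 at an evenness of 0.65. Richness will probably give the clearer contrast, because Shannon also carries each mare's variation in evenness. That result would support standardizing cycle stage in future surveys.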